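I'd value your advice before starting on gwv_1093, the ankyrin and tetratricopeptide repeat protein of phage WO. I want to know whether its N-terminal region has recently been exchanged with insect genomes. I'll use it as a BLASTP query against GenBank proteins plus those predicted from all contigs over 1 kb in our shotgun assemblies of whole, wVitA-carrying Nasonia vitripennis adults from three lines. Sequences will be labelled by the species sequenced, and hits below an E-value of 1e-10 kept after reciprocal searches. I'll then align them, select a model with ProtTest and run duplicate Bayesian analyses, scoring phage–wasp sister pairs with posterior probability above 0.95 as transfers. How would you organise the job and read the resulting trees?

Let me start with what will be in the database. Whole wVitA-carrying adults contain Wolbachia DNA, including its WO prophages, so their assemblies should include contigs encoding gwv_1093 itself. Labelling by the species sequenced turns those into "Nasonia" proteins. They will easily pass the length and E-value filters, and reciprocal searches will return your query.

The tree should then place an identical or nearly identical "wasp" sequence beside the phage one, probably with high support unless several identical copies form a polytomy. Duplicate runs will agree, since they share the mislabelling. Finding it in three lines won't help either, because all three carry the symbiont. Your rule would score a recent transfer even if none had happened.

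So I'd establish each hit's origin before aligning. Map the contigs to wVitA and WO, and compare their coverage, composition and neighbouring genes with those of known wasp sequence. Do the same for GenBank insect hits, which can also come from symbionts. Since real Wolbachia insertions in insect chromosomes exist, don't simply discard everything that looks bacterial. Look for long reads or junction PCR linking the candidate to insect DNA, and for its persistence in antibiotic-cured wasps.

Then relabel the sequences and build trees from the N-terminal region, masking repeats that align ambiguously. Count a pairing as evidence of transfer only when the insect copy is verified as nuclear, and otherwise read it as the phage matching itself.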